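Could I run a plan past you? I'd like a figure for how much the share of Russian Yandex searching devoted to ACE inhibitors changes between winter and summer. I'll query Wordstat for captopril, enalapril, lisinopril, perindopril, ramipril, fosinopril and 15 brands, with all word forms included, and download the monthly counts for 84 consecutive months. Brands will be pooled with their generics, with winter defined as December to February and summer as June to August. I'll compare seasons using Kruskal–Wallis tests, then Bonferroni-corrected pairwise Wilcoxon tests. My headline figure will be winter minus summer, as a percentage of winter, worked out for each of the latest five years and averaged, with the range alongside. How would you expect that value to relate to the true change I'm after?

I'll follow one enalapril query, since that is what gets measured here. It is typed, matched to its word forms and added to a monthly tally. At no point is it divided by all the other searches made that month, so it reaches the spreadsheet as a count, although the target is a share.

That matters because overall searching generally falls during the Russian summer, with school holidays, travel and dachas. As a rough illustration, if drug queries fall 25% while all queries fall 15%, the share falls only 1 − 0.75/0.85, or about 12%. A plausible traffic dip could therefore supply half the headline, and neither rank tests nor averaging years would remove it.

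I also wonder about growth in searching. If each winter precedes its paired summer, growth narrows the gap, but a few percent over six months would probably offset only part of that dip.

I expect your figure to overstate the true winter excess in share, by roughly the percentage fall in total traffic, and it could be positive with no change in share at all. Use Wordstat's share-of-all-queries series, or divide each month's count by total Yandex queries, then rerun the tests and the headline calculation.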